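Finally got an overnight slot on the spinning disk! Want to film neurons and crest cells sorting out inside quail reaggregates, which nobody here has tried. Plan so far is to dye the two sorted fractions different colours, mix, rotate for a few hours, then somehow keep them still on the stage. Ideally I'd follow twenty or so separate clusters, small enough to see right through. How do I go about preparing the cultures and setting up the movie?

I'd aggregate them directly in thin agarose microwells on a glass-bottom dish, which keeps clusters separate and catches early sorting. Aim for 50 to 100 cells each, giving roughly 35 to 50 µm, and check your objective's working distance. Otherwise, rotate for about four hours, until rounded, and embed sparsely in 0.5% low-melting agarose under medium. If rotated clusters are too big, try a denser suspension, around 1 million cells/ml. Crowding tends to give smaller, more numerous aggregates overnight, but may not this early, so check beforehand.

Label with CellTracker Green and Deep Red at about 1 µM for 20 minutes, washing well before mixing. Swap dyes on a repeat.

Prewarm the stage to 37°C for an hour, with humidity and CO2. Using 20x or 30x and focus lock, take stacks at 2 to 3 µm steps every ten minutes at minimal power. Mark thirty positions to allow for losses, and keep a labelled dish in the incubator to check for light damage.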